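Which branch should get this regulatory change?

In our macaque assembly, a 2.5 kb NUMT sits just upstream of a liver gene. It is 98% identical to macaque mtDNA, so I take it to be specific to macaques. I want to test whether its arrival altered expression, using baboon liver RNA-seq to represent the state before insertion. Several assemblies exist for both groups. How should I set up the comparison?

Accepted answer: First find out whether baboons really represent the earlier state. Your choice rests on one assembly's 98%. Mitochondrial reads seem occasionally to overwrite a NUMT during genome construction while leaving it in the right place. Something actually near 90% would be around five times older than you think, and baboons might carry it too.

Pull out the region between the same flanks from independent macaque, baboon and more distant monkey assemblies. Score every copy against one mitogenome, pasted twice end to end. The crucial comparison is percent identity, since merely finding the NUMT again does not validate its bases. If yours stands several points above other macaques, or is the only copy, sequence a flank-anchored amplicon. Overwriting has been inferred rather than shown directly, and this tests your own case.

Then assign the insertion to the branch leading to all carriers, using several genomes per species. Compare expression between carriers and their nearest relatives whose flanks join without it. If macaque copies agree and baboon sites are empty, your original contrast stands.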